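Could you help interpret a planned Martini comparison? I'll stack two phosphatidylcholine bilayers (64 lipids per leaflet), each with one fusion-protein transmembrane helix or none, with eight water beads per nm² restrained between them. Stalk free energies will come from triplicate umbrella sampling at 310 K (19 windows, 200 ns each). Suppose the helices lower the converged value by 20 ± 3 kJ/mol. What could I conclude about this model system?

A shift of 20 kJ/mol is nearly 8 kT at 310 K and well clear of your uncertainty, so an artefact would have to be large and differ between the two systems.

The first candidate I'd consider is hydration, because stalk free energy is very sensitive to the water between the bilayers. Eight beads per nm² corresponds to roughly ten water molecules per facing lipid, and the restraint prevents that water from redistributing. This strongly affects the absolute values, but you impose the same water per area in both systems. One helix adds only a few percent to a patch of roughly 40 nm², so any residual mismatch is unlikely to account for the effect.

The second is the small periodic box. With 64 lipids per leaflet, long-range bending is suppressed and the stalk feels its periodic images. Much of that cost is shared by both systems. It also means that one helix per 128 lipids is a high concentration, with the helix never far from the stalk. That limits extrapolation to dilute membranes without undermining your comparison. Slow helix rearrangement would matter for unconverged profiles, but you are supposing convergence, which is plausible with 3.8 µs of Martini sampling per repeat.

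You could conclude that, in this Martini system at this hydration and helix density, the helices stabilise the stalk relative to the separate bilayers by 20 ± 3 kJ/mol. With each profile zeroed at its own unfused state, that means roughly a 2,000-fold increase in the stalk's relative equilibrium weight, uncertain by about threefold. The transmembrane segments alone are thus sufficient to favour stalk formation in the model. Whether they also lower the barrier must be read separately from the profiles, and the number doesn't establish the mechanism or the effect on pore opening and complete fusion.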